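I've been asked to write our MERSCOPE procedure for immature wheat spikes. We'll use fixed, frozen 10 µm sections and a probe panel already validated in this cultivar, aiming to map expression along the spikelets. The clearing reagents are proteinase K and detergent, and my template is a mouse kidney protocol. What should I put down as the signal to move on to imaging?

Probe design in a polyploid is the obvious worry, but this panel is validated. I'm less easy about inheriting a checkpoint from another kind of specimen, since whatever succeeds without the customary hallmark gets thrown away unexamined. In bacterial sorting, requiring a species to be detectable beforehand loses rare, genuine binders in just that way.

The mouse hallmark is transparency. Wheat doesn't get there, probably because its walls outlast digestion, so copying that line would have us scrap good slides.

I'll write that visible tissue is acceptable. Digestion gets one day at 47 °C, followed by one to four enzyme-free days at 37 °C. Autofluorescence gets checked on either side of a 3–8 hour photobleach before hybridization, and again on the run day. The signal to load is diminished background with crisp DAPI-stained nuclei.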